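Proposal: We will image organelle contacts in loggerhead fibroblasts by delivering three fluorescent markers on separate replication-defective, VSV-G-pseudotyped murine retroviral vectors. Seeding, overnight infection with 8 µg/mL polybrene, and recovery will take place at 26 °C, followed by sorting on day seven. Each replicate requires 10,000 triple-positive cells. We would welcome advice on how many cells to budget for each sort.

Review: The budget depends on a step that has inherited its conditions from routine culture, although it relies on components from a much warmer animal. Such components can underperform in the cold, and the loss compounds when several must succeed together.

These vectors deliver poorly to loggerhead cells at 26 °C, probably because their enzymes are suited to mammals. If infections are independent, the triple-positive fraction is the cube of the single-vector efficiency. One third gives about 4%, while half that efficiency gives eight times fewer. You could spend weeks expanding slow cells to cover an avoidable shortage.

Please set the temperature for infection apart from that for growth before fixing any numbers. Infect at 40% confluence, under biosafety level 2, for sixteen hours at 37 °C in humidified 5% CO₂. The cells tolerate this, provided that you then feed them and restore them to 26 °C. At one-third efficiency, you would need about 270,000 cells per sort, before handling losses. That efficiency is only loosely established, so measure it for each vector five to seven days after a warm infection, and budget from the product of the three.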